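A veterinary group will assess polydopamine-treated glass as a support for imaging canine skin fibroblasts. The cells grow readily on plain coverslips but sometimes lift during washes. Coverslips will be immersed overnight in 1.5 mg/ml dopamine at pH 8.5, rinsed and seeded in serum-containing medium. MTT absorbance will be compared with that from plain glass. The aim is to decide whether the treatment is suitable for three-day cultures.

Suitability will not be judged from a single absorbance. Contact with polydopamine can strengthen attachment but slow division, so an early reading would overstate growth and a late one could be mistaken for toxicity. We predict more signal than on plain glass for about 12 hours, and less over 24–72 hours. Evidence across laboratories is inconsistent, so a pilot will test this in canine cells.

Subconfluent cultures will be sampled at 8, 24, 48 and 72 hours, and blank-corrected values will be divided by time-matched controls. Matching coverslips will supply DNA-based cell counts. The deciding quantity will be corrected absorbance divided by cell number. If it is unchanged while counts rise more slowly and EdU labeling falls, we will report slower proliferation with preserved metabolism.

Cell-free coatings will be checked with MTT and formazan, and an ATP assay will corroborate the trend. Tolerance of free particles will not exclude a surface effect. The treatment will be accepted if wash retention improves and enough cells remain for imaging.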